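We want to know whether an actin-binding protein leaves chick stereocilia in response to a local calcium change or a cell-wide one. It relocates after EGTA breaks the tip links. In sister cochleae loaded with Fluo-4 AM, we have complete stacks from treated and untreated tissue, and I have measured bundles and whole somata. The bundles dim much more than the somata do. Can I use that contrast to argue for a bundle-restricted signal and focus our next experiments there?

That argument depends on the soma value, and a whole-soma outline probably understates the decrease. Below the cuticular plate, Fluo-4 appears to collect in mitochondria and endocytic vesicles, where it remains bright without transduction. Brief loading at room temperature does not remove this pool.

With a trapped fraction f of control fluorescence and a true cytosolic ratio r, you observe f + (1 − f)r. For f = 0.5 and r = 0.5, that is 0.75. An equal decrease in both compartments would then look preferential to the bundle.

Redo the comparison as follows.

1. Check exposure separately for bundles and somata, since settings suited to bundles can saturate the body.
2. Reslice each stack parallel to the cells' long axes.
3. Plot tip-to-base intensity for several cells from each group, marking the deepest apical puncta.
4. Set the soma box between the midpoint of the body and a line just inside the basal pole. This is the change that matters most. If puncta pass the midpoint, shorten the box from above using a common rule.
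5. Give each bundle its own region.
6. Reject intensely bright, extruding cells and splayed bundles. Dimness cannot identify damage, because EGTA dims bundles too.
7. Use integrated density for identical boxes, or mean intensity otherwise. Normalize each compartment to its own matched control mean.

In chick tissue imaged in 0.5 mM calcium, expect both compartments to lose roughly half their fluorescence. The likely link is that closed transduction channels hyperpolarize the cell, shutting basolateral calcium channels. A parallel preparation in 100 µM tubocurarine provides an independent check.

If the basal soma does dim, your data cannot support a bundle-restricted change, and the next experiments must allow for either location. These ratios are uncalibrated, so they also cannot establish that calcium concentrations change equally.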